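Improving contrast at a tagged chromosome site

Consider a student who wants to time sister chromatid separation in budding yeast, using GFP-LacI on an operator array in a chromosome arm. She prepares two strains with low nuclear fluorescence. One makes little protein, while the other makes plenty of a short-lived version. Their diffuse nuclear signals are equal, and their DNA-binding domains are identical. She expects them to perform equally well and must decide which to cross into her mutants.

She should choose the strain that makes little, stable protein. Free concentration sets how quickly empty operators fill, but occupancy also depends on how quickly they empty. A bound molecule can leave either by dissociation or by destruction, so

Kd,app = (koff + kdeg)/kon,

where kon, koff and kdeg are the association, dissociation and degradation rate constants. If degradation is nine times faster than dissociation, apparent Kd rises tenfold. A concentration that fills half the sites with stable protein then fills about a tenth, assuming simple binding.

Longer exposures are a poor remedy. When background shot noise dominates, a fivefold dimmer spot needs about 25 times the exposure. She should instead plot spot intensity against nuclear background over a range of expression levels, and use the lowest level near the plateau.

Turnover matters little at saturation or when dissociation is much faster than degradation. Its size is not well established across degrons, which may also interfere with binding directly, so she should measure the brightness ratio between her strains at matched background.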